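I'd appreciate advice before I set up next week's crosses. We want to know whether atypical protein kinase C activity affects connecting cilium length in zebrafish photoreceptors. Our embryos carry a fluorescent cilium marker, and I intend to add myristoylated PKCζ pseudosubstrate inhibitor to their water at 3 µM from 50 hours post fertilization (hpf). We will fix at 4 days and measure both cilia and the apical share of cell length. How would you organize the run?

The standard move is to intervene just before differentiation starts at about 52 hpf, and its weak spot is caged pard3 or prkci morpholinos. Those seem to do little when uncaged at about 42 hpf or later, though that rests on anecdote. You are using a peptide that acts on the kinase itself, and it is effective from 50 hpf, so the concern doesn't apply.

1. Stage the embryos and distribute each clutch among three dishes, keeping density and temperature the same.

2. At 50 hpf, give one dish the inhibitor at 3 µM. Give the second matching DMSO and the third non-myristoylated peptide at the same concentration as the inhibitor. These show what the solvent and the mere presence of peptide do.

3. Resist starting earlier in the hope of a stronger effect. Embryos treated at 24 or 36 hpf die within hours.

4. Inspect the larvae daily. They should stay healthy, and you will need that reassurance because general sickness would make a retinal change hard to interpret.

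5. Fix all the dishes together at 4 days, code the samples and image the same retinal region in each. Divide apical length by whole-cell length for each photoreceptor.

6. Check that apical domains are smaller than in both control dishes. Expect the fraction to drop by about 40%. That shrinkage in healthy larvae tells you the inhibitor is doing its job.

7. Measure the cilia, average within each larva and compare the groups. Their response is your open question, so use the apical measurement to judge whether the treatment worked.

Set up your crosses and keep the 50 hpf start.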